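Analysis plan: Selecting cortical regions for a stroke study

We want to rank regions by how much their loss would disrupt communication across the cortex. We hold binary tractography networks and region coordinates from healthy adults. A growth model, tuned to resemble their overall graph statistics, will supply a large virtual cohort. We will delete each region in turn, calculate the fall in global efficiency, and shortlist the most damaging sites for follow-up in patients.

The model was tuned on distributions, but the shortlist depends on which named regions carry hubs and shortcuts. The usual tuning score, max(KS), is the greatest separation between cumulative distributions of degree, clustering, betweenness and edge length. It is more sensitive to misplaced short edges, while misplaced long edges shift hubs further. A well-fitted cohort could thus nominate the wrong sites. Five checks will precede any deletions.

1. We will establish the score's sensitivity by progressively exchanging real edges for absent ones of comparable length, each only once. Shortest-first, longest-first and random orders will each be averaged over about 30 runs, recording the four KS components and degree correlation. Existing rewiring evidence comes from a single network, so local calibration matters.

2. Our decisive check will be anatomical agreement. We will compute degree rank correlation and, in bands divided at 30 and 90 mm, recovery (shared edges / empirical edges) and the false fraction (generated edges absent from the data / generated edges). Interhemispheric edges will be listed separately because they can be easier to recover.

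3. We will fit a distance-only model and another based on similarity between smoothed random spatial maps. Comparable scores would mean that our fit establishes no particular mechanism.

4. Pairs of real participants, at the same parcellation and density, will define acceptable ranges for max(KS) and degree correlation. The model must reach both.

5. Within 10 mm distance windows, we will compare the fraction of the rule's top-quartile candidate edges that exist with the window's connection density. Chance-level prediction beyond about 60 mm will prompt a new rule, since reselecting its outputs is unlikely to correct the hubs.

If long edges and hubs are poorly reproduced, we will derive the shortlist from the participants' measured networks. Conclusions will be confined to binary cortical networks.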